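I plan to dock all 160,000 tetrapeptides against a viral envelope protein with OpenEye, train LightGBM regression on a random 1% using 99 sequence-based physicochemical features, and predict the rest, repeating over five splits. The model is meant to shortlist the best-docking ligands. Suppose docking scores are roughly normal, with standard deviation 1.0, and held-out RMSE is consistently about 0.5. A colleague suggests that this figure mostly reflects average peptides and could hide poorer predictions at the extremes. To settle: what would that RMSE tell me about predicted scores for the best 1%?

An RMSE of 0.5 against a standard deviation of 1.0 means about 75% of variance is explained. A calibrated model with that fit shrinks predictions towards the mean, retaining on average roughly three quarters of a peptide's true deviation. The best 1% average about 2.7 units better than the mean, so they would be predicted near 2.0. Only about 16 training peptides lie in that tail, and trees extrapolate poorly, so the colleague's concern holds. Shortlisting can still work if we keep a generous fraction, redock it and check recovery against the full docking results. The overall RMSE understates error for the best 1%: expect predictions roughly 0.7 units too weak, with RMSE around 0.8 or worse.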